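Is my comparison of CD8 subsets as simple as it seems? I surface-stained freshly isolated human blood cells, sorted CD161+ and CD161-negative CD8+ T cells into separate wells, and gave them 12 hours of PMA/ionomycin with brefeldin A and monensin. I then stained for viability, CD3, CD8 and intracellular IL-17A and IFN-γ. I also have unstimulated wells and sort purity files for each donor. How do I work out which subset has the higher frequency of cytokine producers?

Most people would calculate the cytokine-positive percentage in each well and compare the wells within donors, and that is right for your experiment.

Trouble arises when a mixed population is stimulated with PMA/ionomycin and only afterward classified by surface CD161. The marker is apparently internalized, so positive cells are mistaken for negative ones. People with that design should add clone DX12 after permeabilization, alongside their cytokine antibodies, to regain at least part of the signal. You sorted resting cells, for which surface staining is appropriate. The well records each cell's starting identity, whatever happens to its CD161 later.

You can go ahead with the ordinary analysis.

1. Review your purity files. Contaminating cells matter most when a cytokine is common in one fraction and rare in the other.
2. Select live, single T cells in every well, and check that survival is reasonably similar between fractions. Assign subset identity by well, without gating again on any leftover sorting fluorescence.
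3. Place the IL-17A and IFN-γ gates using the unstimulated wells, and apply them consistently.
4. For each cytokine, divide positive cells by all live CD8+ T cells in that well. Subtract the frequency in the corresponding unstimulated well.
5. Plot the two fractions as connected points for each donor. Report the within-donor differences, using a paired test such as the Wilcoxon signed-rank test if you have enough donors. Average any replicate wells first, since the donor is your independent unit.

In the figure legend, describe the groups as CD161+ and CD161-negative at the time of sorting. You have no reason to repeat the experiment with an intracellular CD161 stain.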